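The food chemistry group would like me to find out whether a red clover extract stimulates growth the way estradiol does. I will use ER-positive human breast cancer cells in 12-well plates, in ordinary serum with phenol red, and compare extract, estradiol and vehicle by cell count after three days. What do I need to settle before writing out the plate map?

I need an estradiol reference that responds. Left in the same medium, these cells release something that raises baseline growth and blunts the response to estradiol, and a higher dose does not help. A flat reference could then look like saturation by serum estrogen, and a flat extract result would tell me little. Daily replacement increases the estradiol response, although I am only assuming it helps with the extract. I will completely replace medium and treatment daily in all three groups, and express counts relative to vehicle wells on that schedule.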